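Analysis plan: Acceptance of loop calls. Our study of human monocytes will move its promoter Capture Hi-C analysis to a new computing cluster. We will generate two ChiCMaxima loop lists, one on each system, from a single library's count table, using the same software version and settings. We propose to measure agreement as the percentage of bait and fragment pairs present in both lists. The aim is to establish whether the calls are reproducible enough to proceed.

Both lists will come from one count table. Separately prepared replicates often place peaks on nearby fragments, which makes exact comparison too harsh. That effect varies across laboratories and calls for a local check of nearby matches against shuffled calls. Here, however, the data and settings are identical, so a shifted peak would signal a computing difference that a tolerance could conceal.

We will therefore compare bait and fragment IDs exactly, investigate every discrepancy and accept the new installation once the two lists agree completely.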